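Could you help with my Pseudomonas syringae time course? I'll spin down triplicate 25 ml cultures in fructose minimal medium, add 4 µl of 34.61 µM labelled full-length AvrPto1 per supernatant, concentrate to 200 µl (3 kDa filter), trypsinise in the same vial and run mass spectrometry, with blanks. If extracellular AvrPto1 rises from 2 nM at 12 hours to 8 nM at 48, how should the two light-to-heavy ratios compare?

The key detail is that your full-length standard goes in before the filter. Concentrating 25 ml to 200 µl is a 125-fold step, and some dilute protein may well stick to the membrane, although little AvrPto1, at roughly 18 kDa, should pass a 3 kDa cutoff. Such losses would change the ratio only if they favoured one form. Once mixed, light and heavy versions of the same protein should be lost and digested in the same proportions, even if recovery differs between time points.

Nor should detection be limiting. The spike is about 138 pmol, or 5.5 nM in 25 ml, against 50 pmol of native protein at 12 hours and 200 pmol at 48. Even 10% recovery would leave several picomoles, ample for a measurement that typically needs femtomoles.

Expect light-to-heavy ratios of about 0.36 at 12 hours and 1.44 at 48 hours, a fourfold rise.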